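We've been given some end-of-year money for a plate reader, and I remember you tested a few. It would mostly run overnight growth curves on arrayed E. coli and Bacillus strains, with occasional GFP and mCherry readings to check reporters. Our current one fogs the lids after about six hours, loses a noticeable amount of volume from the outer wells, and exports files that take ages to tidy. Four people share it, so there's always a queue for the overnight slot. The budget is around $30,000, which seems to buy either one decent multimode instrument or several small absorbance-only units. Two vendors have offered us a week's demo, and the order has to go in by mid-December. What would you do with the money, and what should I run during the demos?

I'd buy three or four small absorbance readers, since overnight slots are your bottleneck, and borrow a fluorescence reader for the occasional reporter check. Choose the multimode only if you can't borrow one or need fluorescence during growth.

At each demo, run identical cultures in all 96 wells for your longest usual experiment, once per species, since Bacillus clumping exposes weak shaking. Compare edge and centre doubling times, and look for fogging after six hours. Run a dye plate overnight too, weighing it before and after and checking outer well volumes. On any multimode, try your dimmest mCherry strain against a nonfluorescent control.

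Insist on lid heating, have a labmate load the raw export into your analysis, and ask whether mid-December is also the deadline for delivery.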